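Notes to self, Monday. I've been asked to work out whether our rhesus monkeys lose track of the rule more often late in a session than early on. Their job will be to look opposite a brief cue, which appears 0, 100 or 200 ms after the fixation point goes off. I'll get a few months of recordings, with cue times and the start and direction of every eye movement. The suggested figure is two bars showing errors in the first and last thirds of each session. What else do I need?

Each trial catches a monkey partway through processing the cue. In macaque gap tasks, the earliest movements are guesses, those near 100 ms mostly go to the cue, and later ones recover. My bars could therefore differ just because the pace changes. Other labs' results don't all agree, so I'll plot our own accuracy against movement onset minus cue onset, separately for each third, guesses included. If a curve hasn't flattened, I'll ask to try a longer deadline, sampling beyond 300 ms. I'll compare lapses using only each curve's final plateau.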